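In positive-mode electrospray tandem mass spectrometry at 40 eV on a quadrupole time-of-flight instrument, the pyrroloiminoquinone alkaloid makaluvamine I loses •CH₃ (15.0235 Da) and CH₄ (16.0313 Da) even though it has no methyl group. N-methyl makaluvamines also lose •CH₃, so reading that loss as proof of N-methylation would confuse methyl-free and methylated compounds. The likely explanation is rearrangement of the ring core, by an unknown route.

Ions tentatively identified as the methyl-free discorhabdins I and E also lose •CH₃. Whether the effect extends to other pyrroloiminoquinones, collision energies or instruments isn't established, so check before using methyl loss as evidence there.

Calibrate, measure your mass bias on known compounds, and run makaluvamine I and an N-methyl standard, such as makaluvamine A, at your own settings. For another structural class, use a corresponding pair from that class. From makaluvamine I at m/z 188.082, look for fragments at 173.058 and 172.051. Your mass accuracy must distinguish these from 173.071 and 172.063, which correspond to loss of NH and •NH₂.

If the methyl-free standard loses •CH₃ or CH₄, do not assign N-methylation from these losses. If only the N-methyl standard loses methyl, treat the loss as supporting evidence for that class at those settings, and still confirm the assignment independently. If neither does, the loss is uninformative there.

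A workable way to assign methylation is to combine the precursor formula with a match to a reference spectrum. Protonated makaluvamine I has a calculated m/z of 188.0818, whereas its methylated relatives A and C are one CH₂ (14.0157 Da) heavier, at 202.0975. In the related tsitsikammamines, a fragment near m/z 159.05 suggests N-methylation and one near 145.03 suggests its absence, although putative 16,17-dehydro analogues lack both markers.

Without a reference spectrum or marker, first try looking for a CH₂ shift in both the precursor and at least one core fragment, relative to an unmethylated member of the same class. Test this approach on standards before relying on it. A shift alone does not place the extra carbon on nitrogen, so locate it by NMR or by matching a standard's retention time and spectrum.

Methyl-loss peaks remain useful when the assignment does not rest on them. You can report them as consistent with an independently established N-methyl group, keep them in whole-spectrum matches to standards run under the same conditions, and use a validated methyl-loss transition to quantify a known compound against its own standard. When methyl loss is your only evidence, leave N-methylation unassigned.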